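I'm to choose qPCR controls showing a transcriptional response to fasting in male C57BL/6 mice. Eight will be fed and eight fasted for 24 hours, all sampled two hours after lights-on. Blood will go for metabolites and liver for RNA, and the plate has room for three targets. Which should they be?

Daily rhythms won't separate the groups, since both are sampled at the same hour.

I will, however, be letting a few familiar genes vouch for a whole response. When such markers are borrowed from another species or tissue, they may stay silent although the treatment worked. Mouse blood mononuclear cells can do this, for unknown reasons. PPARα targets that rise in the human cells stay flat or fall, so the readout there is a drop in Srebf1, Insig1 and Scd1. Labs differ on that, and anyone using those cells should check it.

But that trouble requires a marker to leave the setting where it was established. My RNA comes from mouse liver, the textbook site of PPARα activation during fasting, and the blood supplies only metabolites. I'll use Cpt1a, Slc25a20 and Plin2, normalise to stable reference genes, and expect all three to rise.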